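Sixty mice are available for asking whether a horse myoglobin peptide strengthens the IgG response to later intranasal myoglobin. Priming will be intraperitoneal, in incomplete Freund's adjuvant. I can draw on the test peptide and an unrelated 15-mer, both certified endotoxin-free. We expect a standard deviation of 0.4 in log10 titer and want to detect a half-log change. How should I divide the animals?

Endotoxin acting as an extra adjuvant is what most people would ask about, and the certificates answer that.

Thirty per peptide looks efficient, but it would leave me locating one unknown relative to another. If the point I measure from can move, extra replication only gives me a more precise gap of uncertain origin.

The movable point here is the 15-mer group. An unrelated peptide can push later antibody titers down about threefold, even if it has no homology and seems nonimmunogenic after priming. How often or why isn't known, but if ours did, I'd confidently attribute a half-log benefit to a myoglobin peptide that had none.

I need adjuvant-only mice to tell a test-driven rise from a control-driven fall. For 80% power, 16 × 0.4²/0.5² gives just over ten per group, before allowing for multiple comparisons. I'll use four concurrent groups of fifteen: each peptide in adjuvant, adjuvant alone, and buffer to reveal the adjuvant's own effect. After identical myoglobin immunizations, I'll call it enhancement only if Tukey intervals put the test group above both the 15-mer and adjuvant alone.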